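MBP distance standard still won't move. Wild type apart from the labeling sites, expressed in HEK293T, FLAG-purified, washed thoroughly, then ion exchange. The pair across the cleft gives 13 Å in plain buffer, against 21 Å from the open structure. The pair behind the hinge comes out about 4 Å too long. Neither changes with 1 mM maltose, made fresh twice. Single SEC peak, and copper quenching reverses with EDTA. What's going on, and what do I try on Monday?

Your MBP is most likely already closed around a ligand from the cells. A short distance across the cleft and a long one behind the hinge are just what closure gives, so maltose has nothing left to do. The ligand's identity is uncertain, but it may be HEK cell glycogen or its fragments. Although maltose comes off quickly, a different ligand can stay in the wild-type pocket through washing and ion exchange, and the complex can still give one SEC peak.

On Monday, order primers to put W340A into both constructs. It weakens sugar binding enough that the protein should purify empty, but you will need more maltose. With a Kd of roughly 0.3 mM, 1 mM leaves about a fifth of the sites empty, so titrate to at least 10 mM. The cleft pair should start near 21 Å and shorten to about 13 Å, while the hinge pair does the opposite. Only call the plain buffer state open once you see that saturable response.

If you need the wild-type pocket, try expression in E. coli or stripping your current prep. Neither is guaranteed, so apply the same test. To strip it, unfold an aliquot in 6 M guanidine hydrochloride for an hour and remove the released sugar while it is still unfolded, using four or five tenfold exchanges in a 10 kDa concentrator. Refold by dialysis at 0.1 mg/mL or less, spin, and repeat SEC. Measure it beside untreated protein.

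While you wait for primers, try about 5 mM beta-cyclodextrin on untreated protein. It binds MBP in an open conformation, so less quenching across the cleft supports a displaceable ligand, though no change doesn't rule out a tightly held one. Include a donor-only control, since cyclodextrin can affect dyes directly.

If the refolded protein is still closed, suspect glycogen retained by the concentrator, or sugar in a buffer, an additive or shared labware. Remake everything in fresh plastic, and avoid anything that has seen maltose or amylose resin. Less likely, the labels are holding it closed or blocking binding, although two different pairs argue against that. To check, run a thermal shift on stripped protein with and without 10 mM maltose, comparing labeled and unlabeled samples. Functional, empty MBP should gain several degrees.

Keep some of the current prep, since it is probably a good closed-state reference.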